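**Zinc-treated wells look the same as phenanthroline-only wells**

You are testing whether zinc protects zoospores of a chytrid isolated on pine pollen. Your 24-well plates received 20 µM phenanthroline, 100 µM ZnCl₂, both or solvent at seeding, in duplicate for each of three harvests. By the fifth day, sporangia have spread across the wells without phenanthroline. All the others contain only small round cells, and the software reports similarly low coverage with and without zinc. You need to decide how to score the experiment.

**Possible cause:** The small cells may be dead in one treatment and merely arrested in the other. Zinc can preserve viability without permitting growth, so scoring now could miss its effect completely. The decisive step is to remove the treatments and measure a second time.

**Procedure:**

1. Keep the plates, and save the day 5 images and acquisition settings.
2. Draw off the liquid from every well and add 1 mL of medium without chelator or supplemental metal. Phenanthroline-only wells need exactly the same exchange, since they show how much recovery happens unaided.
3. Take another image to verify that cells remain. If they are unattached, centrifuge the removed liquid gently and put them back.
4. Incubate until day 9, allowing extra time for a slow isolate.
5. Image with the saved settings. Inspect any increase in area to distinguish sporangia from precipitate.
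6. Work out protection separately for days 5 and 9: protection = area fraction with both compounds − area fraction with phenanthroline only.
7. Test those differences in a beta mixed model. Include metal, chelator, time and all their interactions, use wells nested within harvests as random effects, and apply a multiple-comparison correction.

**Reading the outcome:** If the zinc group leads only on day 9, zinc preserved the capacity to resume growth. If the groups recover equally, inhibition was reversible and the next run needs more chelator. If both fail to recover, use less chelator or end exposure sooner. A series of 4, 20 and 100 µM is a reasonable start for finding an intermediate dose.

**Limits:** Delayed protection rests on thin evidence, may be partial, and does not appear in every species. Check that it repeats across your harvests. Run 20 mM MgCl₂ and 20 mM CaCl₂ through the same procedure to examine specificity. Even clear rescue does not prove a zinc-specific or metalloprotease target, as zinc may just bind the phenanthroline.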